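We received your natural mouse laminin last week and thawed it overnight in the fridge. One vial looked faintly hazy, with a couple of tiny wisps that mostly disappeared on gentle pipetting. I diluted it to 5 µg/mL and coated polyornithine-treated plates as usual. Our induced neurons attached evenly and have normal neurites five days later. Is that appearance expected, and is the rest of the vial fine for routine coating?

Yes, that appearance is common, and the rest of the vial is fine for routine coating. Natural laminin readily self-associates, so faint haze and a few wisps after thawing are usually just a little aggregated protein. Even attachment and normal neurites at five days show that it is working.

Keep it on ice while handling, mix gently without vortexing and dilute into cold buffer. Avoid filtering, which can lose protein. Refrigerate what you will use within the datasheet's limit, and freeze the remainder once in single-use aliquots.

I would only replace the vial if it formed a persistent gel, became increasingly cloudy or started giving patchy attachment. Otherwise, carry on at 5 µg/mL.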